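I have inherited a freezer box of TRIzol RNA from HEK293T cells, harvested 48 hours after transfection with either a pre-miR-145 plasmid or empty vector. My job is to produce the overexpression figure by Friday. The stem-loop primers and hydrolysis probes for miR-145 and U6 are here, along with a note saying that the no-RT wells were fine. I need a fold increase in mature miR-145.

What else in these tubes encodes miR-145? The plasmid does, and TRIzol will have let some through. The assay could count it, mostly in a way that requires reverse transcriptase, so that note cannot reassure me.

I will digest first. Each tube gets 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer, 40 units RNase inhibitor and water to 20 µL. It spends an hour at 37°C, receives EDTA to 5 mM, spends 10 minutes at 75°C, and goes on ice. Then I requantify and put 10 ng into each 15 µL reverse transcription.

I cannot guess this assay's susceptibility, so I also need matched tubes without DNase. With ΔCt as miR-145 minus U6, 2^(ΔCt treated − ΔCt mock) tells me the inflation, and a value around one means little interference. Pure plasmid, run both ways, will show whether the assay sees DNA and whether my digest removes it.

Friday's figure will use 2^(ΔCt vector − ΔCt miR-145 plasmid), from digested RNA only.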